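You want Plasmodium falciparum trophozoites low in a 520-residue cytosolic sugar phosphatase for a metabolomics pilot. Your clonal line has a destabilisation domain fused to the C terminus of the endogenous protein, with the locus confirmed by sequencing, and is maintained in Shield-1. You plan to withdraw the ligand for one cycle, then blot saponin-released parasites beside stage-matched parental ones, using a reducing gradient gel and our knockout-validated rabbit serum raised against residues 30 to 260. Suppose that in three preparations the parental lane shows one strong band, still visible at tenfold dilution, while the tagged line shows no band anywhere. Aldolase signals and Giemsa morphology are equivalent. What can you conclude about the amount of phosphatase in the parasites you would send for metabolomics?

The parental band survives tenfold dilution, while the tagged line gives nothing in three preparations. Taken at face value, that puts the tagged protein below about a tenth of the parental amount. I need to consider whether abundant protein could have escaped detection.

The tag is at the C terminus, far from residues 30 to 260, and the serum is polyclonal and used on denatured protein, so epitope masking is unlikely. Knockout validation establishes the identity of the parental band. The fusion should run roughly 12 kDa higher, well within a gradient gel, and there is no band anywhere. Clipping off the tag should likewise leave a detectable product.

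Saponin could release cytosolic contents if it damaged the parasites, but aldolase is also cytosolic and is equivalent, which argues against both leakage and underloading. Stage matching and normal morphology make a developmental delay or dying culture a poor explanation. A transfer failure confined to this protein in three preparations is also implausible.

There is no lane of tagged parasites kept on Shield-1. I therefore cannot say that withdrawal caused the loss, because the fusion might be scarce even with ligand. That would matter for a claim of conditional regulation, or for treating ligand-maintained parasites as a normal-abundance control. It does not affect the comparison of withdrawn parasites with parental ones, and low abundance is what this pilot requires.

I conclude that the withdrawn trophozoites are strongly depleted, to less than roughly ten percent of the parental phosphatase level, and I would send parasites prepared on that same schedule with stage-matched parental controls. I am confident about the depletion and somewhat less sure of the exact bound, which rests on a diluted lysate. The blot does not show that the protein is entirely absent, and residual enzyme could still carry some metabolic flux.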